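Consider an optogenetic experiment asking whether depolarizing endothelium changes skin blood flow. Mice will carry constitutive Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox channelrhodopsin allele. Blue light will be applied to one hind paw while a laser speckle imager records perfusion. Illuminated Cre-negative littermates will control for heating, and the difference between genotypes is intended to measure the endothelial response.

1. Light acts on every illuminated cell expressing the channel, so the genotype difference includes every responsive cell type that has lost the stop cassette.

2. With Rosa26 HyPer-DAAO in C57BL/6 mice, this driver targets endothelium plus nearly all lumbar dorsal root ganglion (DRG) and nodose neurons. The same should be anticipated and checked with channelrhodopsin.

3. Lumbar sensory fibers supply the paw and can dilate its vessels. Schematically, the measured difference is therefore E + N, the endothelial and neuronal contributions. Subtracting Cre-negative responses removes heating but leaves N.

4. Isolating E requires a driver that retains vessels and omits those neurons. Tie2-Cre (JAX 008863) gives arterial HyPer-DAAO expression with none detectable in DRG neurons. Its sparing of nodose neurons is unproven, so a vagally supplied organ would also require nodose staining.

It follows that you should cross the same channelrhodopsin allele to Tie2-Cre, stain DRG from both crosses, verify vascular channel function, and illuminate identically. Suspect neurons if only Cdh5-Cre mice respond. If both respond and Tie2-Cre neurons are negative, adopt the endothelial interpretation.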